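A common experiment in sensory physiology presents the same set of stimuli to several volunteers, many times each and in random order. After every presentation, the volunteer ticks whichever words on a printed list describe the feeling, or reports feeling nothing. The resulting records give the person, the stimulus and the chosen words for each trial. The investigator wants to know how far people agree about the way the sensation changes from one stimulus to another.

The usual approach is to correlate people's selection proportions word by word, but this can badly understate agreement. One volunteer may move from "flutter" to "hum" exactly where another moves from "beat" to "vibration." Their changes fall in different columns, and subtracting each word's baseline leaves them there. The remedy is to measure distances between stimuli within each person's own answers, then correlate those distances across people.

1. Make a stimulus-by-word table of proportions for each person, omitting trials with no sensation.
2. Run principal component analysis on each table, with columns centered but not standardized. Retain components covering 95% of the variance. This merges correlated words and barely alters distances.
3. For every stimulus pair, calculate d(a,b) = √Σₖ(scoreₐₖ − scoreᵦₖ)², summing over components. This is the essential step, because the distance ignores which words carried the change.
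4. Divide each matrix by its maximum, and average a person's matrices if there are several.
5. Extract the n(n−1)/2 unique distances among the n stimuli. Leave out the zero diagonal, which inflates agreement.
6. Calculate Pearson's r between these distances for every pair of people. Report the mean, alongside the word correlation as a measure of shared vocabulary.

Because pairs are not independent, obtain confidence intervals by jackknifing people. Estimate chance by shuffling each person's stimulus labels, moving rows and columns together. To gauge noise, correlate distances from random halves of a person's trials, which gives a reliability of about 2r/(1+r).

Plot the matrices. One sharp division can create high agreement alone, so repeat the calculation within clusters. Also regress distances on differences in stimulus parameters to see whether intensity explains them.

High agreement shows that people find the same stimuli relatively alike, without establishing identical sensations. Evidence for the method is thin, so consider checking it against direct dissimilarity ratings. It may gain less with subtle stimuli or trained vocabularies.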